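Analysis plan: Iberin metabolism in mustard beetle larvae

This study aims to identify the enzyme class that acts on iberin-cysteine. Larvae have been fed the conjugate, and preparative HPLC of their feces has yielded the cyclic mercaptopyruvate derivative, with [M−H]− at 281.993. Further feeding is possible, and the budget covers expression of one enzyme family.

Enzyme selection will rest on fresh crude extracts, since purification can create this derivative from its 4-amino analogue and thereby mimic transamination. We will search for the analogue at 281.009 against precursor-free controls, then feed [¹³C₃,¹⁵N]cysteine conjugate. A gain of four daltons will indicate retained cysteine nitrogen and favor amino group oxidation. Absence of the analogue from fresh samples and short incubations, together with keto acid dependence, will favor aminotransferases. Because the conversion is known only for sulforaphane, both peaks will be remeasured after every purification step.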